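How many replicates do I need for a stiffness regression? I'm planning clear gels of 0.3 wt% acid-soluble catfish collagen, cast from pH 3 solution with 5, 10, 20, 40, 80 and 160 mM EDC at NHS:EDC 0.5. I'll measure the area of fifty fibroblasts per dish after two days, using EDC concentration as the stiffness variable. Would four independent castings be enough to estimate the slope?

Best answer: Your calculation treats six doses as six known levels of a physical property. Replication reduces scatter, but if some doses fail to make a sample and others are unevenly related to the property, every casting repeats the same distortion.

There is reason to suspect that here. In tilapia collagen, a ratio of 0.5 produces an unexplained loss of linearity between EDC and stiffness. Even at 0.1, a 10 mM gel is unstable, and little is gained beyond 100 mM. Catfish may differ, but if it behaves similarly, you could lose a third of your dishes and fit a misleading slope to the rest.

Establish the levels before counting replicates. Start from what works for tilapia: NHS:EDC held at 0.1, EDC from 22 to 100 mM, constant salt and no neutralizing buffer, giving a steady rise from roughly 150 to 1,500 Pa. Cast catfish gels at 22, 50 and 100 mM, and measure them at 37 °C after 24 hours. Look for transparency, increasing storage modulus and no thinning. If they pass, seed a pilot on those formulations, regress area on measured modulus, and use the variation between castings to decide whether four is enough.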